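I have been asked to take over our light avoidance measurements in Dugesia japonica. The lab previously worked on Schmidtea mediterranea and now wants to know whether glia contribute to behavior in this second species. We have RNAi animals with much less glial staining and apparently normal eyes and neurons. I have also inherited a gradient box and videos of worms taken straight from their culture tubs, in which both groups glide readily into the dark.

Those videos only tell me how rested animals cope. Glial loss can leave phototaxis almost intact until a long spell of stimulation, so I need measurements on either side of one. I cannot count on a quick buzz to do the job.

The evidence is narrow, and this species will need its own settings. I will start spare controls at 20 minutes of orbital shaking, 50 to 100 rpm, with a direct LED 25 to 30 centimeters overhead. I will watch for warming and ease off if they then navigate poorly.

Once that is settled, both groups get a five-minute run from the center, the challenge in matching dishes, and another run at once. I will skip dark acclimation in case they recover. Every worm gets a position score each minute, higher for darker, even if it never arrives.

My estimate is (RNAi after − RNAi before) − (control after − control before), with batches and repeated observations modeled. A negative value would suggest a hidden defect. A null result could just reflect unsuitable settings or surviving glia.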